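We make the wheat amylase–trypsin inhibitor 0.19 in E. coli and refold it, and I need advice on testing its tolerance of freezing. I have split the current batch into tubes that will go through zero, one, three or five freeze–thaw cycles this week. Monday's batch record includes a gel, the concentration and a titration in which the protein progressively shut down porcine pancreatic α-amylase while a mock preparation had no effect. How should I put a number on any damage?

Recombinant wheat inhibitors sometimes block neither α-amylase nor trypsin from the outset, which leaves nothing to measure a loss against. That can happen with 0.19 from Pichia or CM3 from human cells. Monday's titration shows that your batch does inhibit amylase, so keep using that assay.

Prepare a dilution series from each tube, centered on the concentration that gave half inhibition on Monday. Keep the enzyme amount, buffer, substrate and preincubation time unchanged, and run every series in triplicate in one session. Include buffer-only controls and blanks without enzyme, and stay within the linear part of the reaction.

After subtracting blanks, calculate inhibition as 1 − (rate with 0.19 / rate with buffer) and fit an IC50 for each tube. The surviving activity, in percent, is 100 × IC50(unfrozen) / IC50(cycled), so a doubled IC50 means that half is gone. Also measure soluble protein after a brief spin, which will tell you whether precipitation accounts for any decline.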